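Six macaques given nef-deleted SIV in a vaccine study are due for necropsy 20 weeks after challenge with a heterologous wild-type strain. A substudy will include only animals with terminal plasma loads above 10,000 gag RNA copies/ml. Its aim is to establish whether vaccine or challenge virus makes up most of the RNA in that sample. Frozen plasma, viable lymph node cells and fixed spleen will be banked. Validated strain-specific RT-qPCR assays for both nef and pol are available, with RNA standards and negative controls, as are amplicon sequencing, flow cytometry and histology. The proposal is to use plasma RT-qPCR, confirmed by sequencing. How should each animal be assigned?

Above 10,000 copies/ml, an ordinary plasma extraction supplies enough template to identify a clear majority. RNA standards allow for differing assay efficiencies, and validation and negative controls address cross-reaction and contamination. Plasma is also the right material, since lymph node cells and spleen may hold viruses that contribute little to circulating RNA.

The obvious target is nef, because its deletion defines the vaccine. Yet a nef assay could perform perfectly, be confirmed by sequencing, and still misassign an animal. The vaccine is a persistent, replicating retrovirus, and it has had up to 20 weeks to share cells and recombine with the challenge strain. A largely vaccine-derived genome that acquired intact challenge nef would regain fitness and read as challenge virus. Selecting animals with high loads may enrich for exactly this outcome. Sequencing the nef amplicon would merely confirm the origin of that short segment.

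Using pol alone has the complementary weakness, since the same recombinant would read as vaccine. Measuring both costs little and exposes the disagreement. If most RNA carries vaccine pol and most carries challenge nef, a simple mixture of the two parents cannot explain the result, provided both majorities exceed assay error. Flow cytometry and histology cannot resolve this ancestry.

Agreement between the loci is good evidence, although exchanges elsewhere, including env, remain possible. The planned sequencing is therefore most useful outside the two assay targets.

Run both strain-specific assays on the same terminal plasma extract and calculate the challenge fraction at each locus, directing the confirmatory sequencing to gag and env. Assign an animal as predominantly vaccine or predominantly challenge, at the loci tested, only when all agree. Call it mixed if the fractions cannot be distinguished from one half. If the loci clearly disagree, assign it to a third category of probable recombinant and report the origin of each region, without forcing it into either parental group.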